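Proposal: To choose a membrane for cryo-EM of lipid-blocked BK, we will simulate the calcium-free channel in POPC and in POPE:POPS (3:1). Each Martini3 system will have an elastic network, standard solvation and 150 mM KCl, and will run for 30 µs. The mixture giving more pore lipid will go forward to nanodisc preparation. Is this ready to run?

Review: The selection relies on a model tied to its initial geometry reaching a state that involves changing it. Such a model may stop short, so that candidates get ranked on the wrong state.

Here, lipid block accompanies narrowing and drying in atomistic simulations, whereas the Martini3 pore can remain wet, possibly because of the network. You would then be scoring a few visiting headgroups, and might discard POPE:POPS although it could fill a dry pore equally well.

Please add a dry condition for each mixture, since pore water can determine both the amount of lipid and whether there is any winner. Remove the cavity water and exclude it with a water-only repulsive sphere of about 1.1 nm radius, using the same weak backbone restraints in wet and dry runs. Score tails separately, remembering that atomistic block corresponds to roughly five beads or more. If the dry pores tie, choose the nanodisc mixture on biochemical grounds.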